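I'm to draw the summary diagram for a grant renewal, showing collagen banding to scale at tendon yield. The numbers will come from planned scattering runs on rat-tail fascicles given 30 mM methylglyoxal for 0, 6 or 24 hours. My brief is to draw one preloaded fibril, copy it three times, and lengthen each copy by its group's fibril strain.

Copying one fibril assumes that all three groups start alike. Yet this treatment shortens the preloaded rat-tail period, by around 1 nm at 6 hours and close to 2 nm at 24. Stretching identical copies would exaggerate the treated spacing at yield, because strain can't separate a shorter start from a longer finish.

I'll ask for the first-frame periods and compare them at equal preload and hydration. Where they differ appreciably, I'll draw each group's start and yield from its absolute periods, with strain and stress printed alongside.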